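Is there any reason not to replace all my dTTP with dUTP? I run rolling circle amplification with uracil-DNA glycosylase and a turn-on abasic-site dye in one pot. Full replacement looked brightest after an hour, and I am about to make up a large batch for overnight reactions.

Yes, the early leader may well lose overnight. High dUTP fractions are typically ahead for about 100 minutes, but those under roughly 2% tend to be brighter in the end, possibly because well-spaced dyes quench each other less. Before making the batch, try 0, 0.5, 1, 2, 10 and 100% dUTP at constant dUTP plus dTTP. Run them for the entire night, subtract the 0% control and choose at your real readout time. Around 1% is a sensible bet, though the evidence is slim and your template may differ.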